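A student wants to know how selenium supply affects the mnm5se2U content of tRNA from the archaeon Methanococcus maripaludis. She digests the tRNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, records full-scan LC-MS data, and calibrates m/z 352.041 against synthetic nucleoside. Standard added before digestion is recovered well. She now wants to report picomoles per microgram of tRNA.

**1. What could her calculation leave out?**

These enzymes can release some mnm5se2U as an unidentified product 154 Da heavier, near m/z 506.0, and leave some joined to the neighboring uridine, at 658.066. She should search the entire run for both, starting at 506.0 ±0.2 for the former. Candidates need the selenium isotope pattern, modified-base fragments and absence from an enzyme-only blank.

**2. Would little dinucleotide and good spike recovery settle the matter?**

No. Cleaving the dinucleotide apparently also creates the heavier product, and the spike never undergoes cleavage from RNA. Digesting a known amount of an oligonucleotide containing the modification is a better test.

**3. What should she report?**

She should divide each form's area by its own response factor, add all three, and check that the sum holds across enzyme doses and times. Assuming equal responses makes it semiquantitative. Negligible extra forms permit ordinary calibration, while substantial, uncalibrated ones make her free-nucleoside value a lower bound. The evidence is qualitative and from one laboratory, so no fixed correction applies.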